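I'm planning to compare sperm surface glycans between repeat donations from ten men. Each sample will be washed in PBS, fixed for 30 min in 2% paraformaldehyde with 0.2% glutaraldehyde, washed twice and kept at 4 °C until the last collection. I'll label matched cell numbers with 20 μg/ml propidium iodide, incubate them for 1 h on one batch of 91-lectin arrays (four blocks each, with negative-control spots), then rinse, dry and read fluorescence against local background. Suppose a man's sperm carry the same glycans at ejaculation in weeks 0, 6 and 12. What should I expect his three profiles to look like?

What separates these three samples, if their starting glycans are identical? Fixation, cell number and array batch are matched, but the samples will have spent about twelve, six and zero weeks in the refrigerator. Any storage effect would follow collection date in all ten men, so I can't count on it cancelling.

I wonder first whether glycans could decay or be shed. Glycosidic bonds, including the relatively labile sialic acid linkages, hydrolyse very slowly at neutral pH and 4 °C. Glutaraldehyde crosslinks surface proteins essentially irreversibly and largely inactivates the cells' own enzymes, while the washes remove most seminal enzymes. Some glycolipid or loosely attached coat could escape, but reshaping the profile would take substantial, selective loss from a dense, crosslinked surface. That seems unlikely unless microbes grow in the buffer.

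I also have to consider brightness per cell, since the scanner reads the fluorescence of captured sperm. Storage could alter propidium uptake or glutaraldehyde autofluorescence, and neither local background nor negative spots would correct that. However, all samples are fixed and then freshly stained together with ample dye, so I expect a modest difference. It would also multiply all the lectin signals by about the same factor, preserving their relative pattern, apart from spots near the detection limit.

I would expect his three profiles to look closely alike, with the same strong and weak lectins, nearly the same rank order and no marked trend with collection date. Overall intensity may vary a little, and borderline spots may move in and out of positivity. Scatter between donations will probably exceed that among the four blocks somewhat, because each donation is processed separately. I would go ahead, storing the cells in sterile buffer and checking for clumps and comparable staining when counting them.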